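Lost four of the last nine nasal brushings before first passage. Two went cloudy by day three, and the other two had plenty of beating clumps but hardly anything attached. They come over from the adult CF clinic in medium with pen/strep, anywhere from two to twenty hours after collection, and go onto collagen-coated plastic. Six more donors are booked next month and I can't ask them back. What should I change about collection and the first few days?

You probably have two problems: CF organisms that resist pen/strep, and ciliated clumps that keep basal cells from settling.

- Check each donor's sputum sensitivities. Typical cover for transport and the first three to five days is tobramycin 80, ceftazidime 100, vancomycin 100 and amphotericin B 1.25 µg/mL.
- Have donors rinse with saline, then brush both inferior turbinates firmly. Transport cold and aim to process within four hours.
- Wash twice, loosen clumps with Accutase for 5 to 10 minutes, and seed densely in expansion medium with 10 µM Y-27632.
- Change medium gently each day, spinning down and replating floaters. Irradiated 3T3 feeders help sparse samples.

Keep each nostril's culture separate as insurance, and freeze cells at first passage. Rehearse on a healthy volunteer before next month.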